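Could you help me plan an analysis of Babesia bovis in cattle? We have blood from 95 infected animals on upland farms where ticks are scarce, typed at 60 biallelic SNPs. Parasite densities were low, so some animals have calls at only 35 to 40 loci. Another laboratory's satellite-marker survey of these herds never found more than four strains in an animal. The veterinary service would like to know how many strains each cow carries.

Fit THE REAL McCOIL's categorical method with maxCOI = 4, following the independent survey, and M0 = 2. Extra headroom carries a risk. When most infections are single-clone, a generous cap can produce very high estimates without any heterozygous calls, particularly in animals with many missing or minor-allele calls.

This behaviour is known from malaria simulations, so check it in your cattle by varying the cap and starting value and comparing individual estimates. Treat jumps in homozygous animals as artifacts. Raise the cap if animals reaching four have enough heterozygosity to support additional strains.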